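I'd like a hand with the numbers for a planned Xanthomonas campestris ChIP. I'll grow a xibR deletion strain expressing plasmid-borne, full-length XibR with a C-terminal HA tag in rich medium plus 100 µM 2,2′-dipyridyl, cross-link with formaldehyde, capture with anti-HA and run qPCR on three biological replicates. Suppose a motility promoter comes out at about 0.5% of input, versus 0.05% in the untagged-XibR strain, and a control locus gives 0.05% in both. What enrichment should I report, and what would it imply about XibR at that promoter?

The signal begins as promoter DNA cross-linked to XibR, and it must survive lysis, shearing, capture, washing and reversal before qPCR. Most is lost along the way, so 0.5% of input is a recovery and does not mean that 0.5% of promoters are occupied. Dividing by input corrects for the amount of each locus supplied. DNA that sticks to the beads or antibody is represented by the untagged strain, and any general increase in carry-through from the tagged strain would show at the control locus. Both sit at 0.05%, so background is well accounted for.

Plasmid expression could raise XibR above its normal level and populate weak sites. The unchanged control locus argues against indiscriminate DNA coating, which would have to favour this promoter tenfold to explain the result. Overexpression could still increase occupancy at a real site, so it limits claims about native binding strength without undermining the enrichment.

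Formaldehyde can also capture a protein through a DNA-bound partner, and sheared fragments extend a few hundred bases around the amplicon. The signal therefore locates XibR in the promoter region without proving direct contact with a particular sequence. This affects the wording of the conclusion but leaves the number unchanged.

The figure to report is tenfold enrichment over the untagged control, from 0.5% divided by 0.05%, against onefold at the control locus. Normalising to that locus also gives ten, equivalent to about 3.3 qPCR cycles at full efficiency. Calculate the ratio for each biological replicate and show the percent-input values alongside it. The result implies that XibR associates specifically with this motility promoter region in cells under the iron-limited conditions tested, consistent with direct regulation. Whether it activates or represses requires expression data from the deletion and complemented strains, and whether iron changes its occupancy requires a matched iron-replete ChIP.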